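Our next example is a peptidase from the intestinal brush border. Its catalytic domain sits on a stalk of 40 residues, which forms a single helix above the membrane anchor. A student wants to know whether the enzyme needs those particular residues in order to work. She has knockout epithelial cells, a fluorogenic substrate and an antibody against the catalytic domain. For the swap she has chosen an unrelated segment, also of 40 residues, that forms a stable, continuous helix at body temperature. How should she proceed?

Most people would make that one swap and compare it with wild type, and here they would be right.

Think about when equal residue counts mislead us. A helix advances about 1.5 Å per residue, so this stalk spans roughly 60 Å. Forty residues of glycine and serine could stretch to about 140 Å, although they would usually coil. Such a swap would change geometry along with sequence. She would need minimal, intermediate and full-count linkers, and she would draw her conclusion from whichever worked best.

But look at what she chose. Her replacement is also a helix, so it too spans about 60 Å. Equal counts really do give about equal lengths, and she can go ahead.

First, she expresses the swap and wild type in parallel in the knockout cells, with empty vector to reveal background cleavage. Second, she measures substrate turnover by intact cells and by lysates, staying in the linear range. Third, she divides lysate activity by the amount of enzyme on her blot. She includes any clipped forms likely to retain the whole catalytic domain, since they can contribute activity too. Fourth, she checks that the protein reaches the cell surface, using endoplasmic reticulum and Golgi markers to spot any that is held up on the way.

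Now, how does she read the outcome? Full activity means that the native sequence is unnecessary under her conditions. It leaves open whether a helix is needed, because both proteins have one. Low activity gives her reason to investigate what the native residues contribute, and retention in the endoplasmic reticulum would point toward folding or trafficking.

Finally, if she also cares about turnover or partner binding, she runs a cycloheximide chase and a co-immunoprecipitation. An enzyme can be fully active and still be altered in both respects.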